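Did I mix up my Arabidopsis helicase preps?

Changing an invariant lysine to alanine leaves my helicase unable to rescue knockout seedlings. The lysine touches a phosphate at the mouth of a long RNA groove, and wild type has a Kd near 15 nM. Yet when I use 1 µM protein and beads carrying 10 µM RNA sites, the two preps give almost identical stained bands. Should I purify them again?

Compare your RNA concentration with Kd first. With sites in large excess, the bound fraction is roughly sites/(sites + Kd), so even tenfold weaker binding gives 10/10.15, or about 99%, before washing. The rest of the groove can probably hold the RNA without that lysine, however sick the seedlings are. Your bands are therefore what correctly labeled preps could easily give, and are no reason to start over. Experience with such mutants varies between labs, so check yours by titrating both preps against trace RNA in a gel shift.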